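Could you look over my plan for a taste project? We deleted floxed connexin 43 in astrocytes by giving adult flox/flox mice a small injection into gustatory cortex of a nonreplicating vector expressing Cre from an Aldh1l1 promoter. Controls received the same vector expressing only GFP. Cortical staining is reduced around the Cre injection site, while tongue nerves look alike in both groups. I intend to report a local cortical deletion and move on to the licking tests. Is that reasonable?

Yes, go ahead. Loss in tongue nerves becomes a concern when mice inherit Aldh1l1-CreERT2 and receive systemic tamoxifen, since Schwann cells then carry the driver and may activate it. Your Cre came from a small cortical injection, which does not deliver it to Schwann cells in the tongue. Similar nerve staining in the two groups is therefore the expected result. Map the area of cortical loss in each animal, confirm which cell types were targeted there as you would for any vector, and compare licking against the GFP-injected controls.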